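When iodine couples an Fmoc-protected morpholino thymidine thiourea to the ring NH of morpholino uridine in dichloromethane, the base 2,2,6,6-tetramethylpiperidine (TMP) forms adducts that become the major side products. Borrowing TMP from primary amine procedures on the assumption that it is too bulky to react therefore lowers the yield of the desired guanidine.

TMP has its own NH and competes for the activated thiourea. It may succeed because the intended partner is also a secondary amine, although the solvent or this particular thiourea could be responsible instead.

For this coupling, replace TMP with a large excess of N-ethylmorpholine (NEM), which has no NH. The excess raises the yield and leaves the base-sensitive Fmoc protecting group intact. NEM outperforms pyridine, triethylamine and 1-methylimidazole. DABCO also works well but precipitates with iodine. Use dichloromethane alone, because this thiourea does not dissolve in 3:1 acetonitrile/dichloromethane.

The amounts, times and wash below are starting points to confirm on a small scale.

1. Dissolve the amine (0.11 mmol) in dry dichloromethane (2–4 mL).
2. Add iodine (0.12 mmol), then NEM (1–2 mmol), and finally the thiourea (0.10 mmol).
3. Stir at room temperature until the product stops increasing, sampling at 15, 30 and 60 minutes.
4. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate and purify.

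Compare 5, 10 and 20 equivalents of NEM, and choose the loading at which the yield levels off. On resin, a workable route for thymine and adenine monomers is to make up to four guanidinium linkages manually with NEM, then add the standard phosphorodiamidate linkages on a synthesizer. Manual coupling keeps precipitated sulfur from blocking the tubing.

Whether TMP interferes on resin, or with other amines, thioureas or activators, isn't established. In those cases, including new primary amine couplings, run two small reactions, one with TMP and one with excess NEM. Analyze the crude mixtures by liquid chromatography–mass spectrometry, cleaving from any resin first. Compare product peak areas against an internal standard, and look for these neutral masses, allowing for groups removed during cleavage:

- The product is thiourea + amine − 33.99 Da.
- The TMP adduct is thiourea + 107.16 Da.
- Fmoc loss subtracts 222.07 Da.

On resin, the adduct may wash away, so also analyze the drained reaction solution.

Phosphorodiamidate extension activates no thiourea and needs no change. Couplings that already work well, including primary amine procedures with TMP, can also stay as they are. For the cases you test, switch to NEM if it gives clearly more product. If both reactions are poor with no adduct, check solubility, water and activation. If TMP gives a good yield with little adduct, keep it.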